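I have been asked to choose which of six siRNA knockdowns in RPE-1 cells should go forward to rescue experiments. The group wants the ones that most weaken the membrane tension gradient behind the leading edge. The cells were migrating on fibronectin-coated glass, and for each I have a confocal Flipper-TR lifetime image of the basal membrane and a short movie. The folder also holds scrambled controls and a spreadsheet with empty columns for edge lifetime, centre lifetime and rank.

The shortlist depends on how I measure the gradient, and edge minus centre would mix two signals. On glass, the outer 1–2 µm reads high even where nothing protrudes. The likely reason is that the optical section there includes unadhered membrane, which reads about 0.25 ns above adhered membrane. The gradient I want totals only about 0.2 ns, so a knockdown that abolished it could look like a partial hit, and one that merely changed the rim could make the list.

Protrusion produces a roughly linear decline over 10 µm or more, so I will rank on that.

1. I will mark front and rear sectors from edge motion in the movies, since the long axis need not match the direction of travel.
2. Within each sector, I will average lifetime in 0.5 µm bins of distance d from the nearest edge.
3. I will find where the pooled rear profile flattens and discard that width at both ends, starting with 2–3 µm. This step matters most.
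4. For each front, I will fit τ(d) = a − G·d from the cutoff to 10–12 µm, stopping sooner if the pooled profiles level off. Every condition gets the same window.
5. I will rank knockdowns by the reduction in G. Persistently migrating controls should give roughly 0.01–0.02 ns/µm.

These windows have not been benchmarked, so I need to confirm that rear slopes are near zero and that moving the cutoff 1 µm inward barely changes G. I will also request a dish treated with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide. Arresting actin this way should remove the long decline and leave the rim.

Thin lamellipodia can mix both membranes farther inward, so I will flag any hit with an unusually broad, flat front before we commit to rescuing it.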